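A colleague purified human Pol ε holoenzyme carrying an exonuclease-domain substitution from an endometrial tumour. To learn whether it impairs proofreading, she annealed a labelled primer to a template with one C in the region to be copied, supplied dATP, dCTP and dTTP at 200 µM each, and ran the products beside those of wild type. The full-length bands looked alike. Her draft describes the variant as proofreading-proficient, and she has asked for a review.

Repeat the comparison on templates with a single A, G or T, and include an exonuclease-dead control. Under her conditions, wild-type Pol ε readily passes C, mainly by inserting A, and does so about as often as enzyme with no proofreading. Her lanes could therefore match even if the variant had lost its exonuclease entirely. Changing the flanking bases or dropping to 80 µM dNTPs is unlikely to rescue the comparison.

The revision should go as follows.

1. Leave out dTTP for template A, dCTP for G and dATP for T. Keep C only as an extra test for a strong mutator such as P286R.
2. Hold the remaining dNTPs at 200 µM each, because the gap between the controls can vanish at physiological concentrations.
3. Match the enzymes by polymerase activity with all four dNTPs. Use a several-hundredfold excess of primer-template so that stalled products are rarely rebound.
4. Incubate at 37 °C and sample every minute for four minutes.
5. Calculate percent bypass as 100 × full-length / (full-length + stalled), ignoring unextended primer.
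6. Average the time points if products accumulate, ample primer remains and the percentage is steady. If it climbs, use less enzyme or less time.

Laboratories report mixed results and few sequence contexts have been examined, so she should confirm that her controls separate on each template before judging the variant. If wild type reads through everywhere, she should test excision of a mismatched primer without dNTPs and try independent nucleotide and template batches.

Bypass clearly above wild type on A, G or T would be consistent with impaired proofreading. The draft should present this as a ranking under forced conditions, since it does not measure the tumour's mutation rate.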